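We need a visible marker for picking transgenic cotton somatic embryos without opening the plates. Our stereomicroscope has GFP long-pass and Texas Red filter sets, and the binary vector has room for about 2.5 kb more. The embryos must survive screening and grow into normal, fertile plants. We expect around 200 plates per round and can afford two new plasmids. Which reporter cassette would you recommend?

I'd use tdTomato driven by the doubled 35S promoter, which can give strong signal in cotton somatic embryos, with a NOS or HSP18.2 terminator. With the promoter (about 0.75 kb), the 1.43 kb coding sequence and a 0.25 kb terminator, it comes to roughly 2.45 kb. If that is too tight, the short Arabidopsis UBQ10 promoter (about 0.65 kb) brings it to roughly 2.35 kb. tdTomato is very bright, generally compatible with normal development and fertility, and avoids much of the green and yellow autofluorescence of stressed cotton tissue. Strong expression also turns embryos pink in white light, which helps with closed plates.

Texas Red sets excite tdTomato reasonably well but miss its emission peak at 581 nm, so check your filter specifications. For the second plasmid, I'd choose one of these:

- mCherry with the same promoter, about 1.7 kb, would be my pick. It is intrinsically dimmer but matches Texas Red filters better.
- DsRed2 has a good record in cotton and can also colour strongly expressing tissue pink, although it shares tdTomato's filter mismatch.
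- Clover or sfGFP is better if you need the red channel for something else later. mNeonGreen may also work, but check it in embryos first.

RUBY needs no fluorescence optics, but its roughly 4 kb coding sequence won't fit.

Check both plasmids by infiltrating Nicotiana benthamiana and viewing after two or three days on your own microscope. Then compare them in cotton alongside an empty vector control, using existing embryogenic callus if you have it. Judge them on the embryos, since bright callus doesn't guarantee bright embryos. G3GFP and mRuby2 in particular can fade as cotton callus forms embryos, so I wouldn't substitute either.

For screening, let the plates reach room temperature and clear any condensation by briefly resting something slightly warm on the lids. Scan at low magnification with fixed settings and circle positives on the base. At a minute or two each, 200 plates will take most of a day. Pick evenly fluorescent embryos, and check doubtful ones under the GFP set, because dying tissue tends to glow broadly in both channels. Keep ten or more independent events, since cotton tissue culture itself causes some sterility, and confirm the plantlets by PCR.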